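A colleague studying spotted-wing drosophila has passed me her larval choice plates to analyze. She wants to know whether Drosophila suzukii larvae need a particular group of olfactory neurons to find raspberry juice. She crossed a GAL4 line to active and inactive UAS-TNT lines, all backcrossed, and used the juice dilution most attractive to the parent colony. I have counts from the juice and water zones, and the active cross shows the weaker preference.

These counts come from larvae that inherit a UAS insertion along with the driver, so their preference reflects anything that insertion does by itself. In D. melanogaster, the active TNT strain can apparently reduce attraction with no driver, even after backcrossing and at a maximally attractive dose. That rests on one odorant and assay, and I cannot assume it is either present or absent in her species. Her inactive cross cannot settle it.

I will ask her to cross each TNT line to the parent colony, then pilot those offspring and the inactive driver cross over several dilutions. We will lock in the lowest juice concentration that attracts all three strongly and equally, then run the four genotypes side by side.

I will score each plate as (juice − water)/(juice + water) and fit a two-way ANOVA for driver and TNT form. Silenced larvae must fall below both the inactive driver cross and the driverless active cross in post-hoc tests. The neurons' contribution at that dilution is the active minus inactive difference with the driver, less the same difference without it, and I will give its confidence interval.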